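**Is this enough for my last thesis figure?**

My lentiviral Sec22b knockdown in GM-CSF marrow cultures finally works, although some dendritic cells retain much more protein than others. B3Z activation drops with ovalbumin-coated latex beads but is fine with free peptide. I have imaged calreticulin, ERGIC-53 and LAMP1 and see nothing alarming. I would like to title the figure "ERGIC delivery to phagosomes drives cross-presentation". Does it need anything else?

**Best answer**

Yes, it needs insulin-regulated aminopeptidase (IRAP) and syntaxin 6. They mark storage endosomes, which can all but vanish after this knockdown without your panel noticing. Cells lacking IRAP lose a peptide-trimming enzyme and mature their phagosomes too quickly. They cross-present badly despite continued ER delivery, and your free-peptide control bypasses both routes.

Your patchy knockdown is useful, because the key test is whether these two markers track the Sec22b left in each cell.

1. Stain Sec22b together with IRAP, syntaxin 6, GM130 and either LAMP1 or TAP1, splitting the panel across coverslips as needed. EEA1 is an optional selectivity check.
2. Take confocal stacks with at least ten planes and no saturation. Keep the settings the same for non-targeting cells.
3. Plot per-cell mean intensities against Sec22b. If you have the problem, IRAP and syntaxin 6 will drop sharply as Sec22b drops. EEA1 should dip only slightly, GM130 may climb, and LAMP1 or TAP1 should not move.
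4. Make sum projections and calculate syntaxin 6 integrated density per area outside and inside the Golgi, where some normally lives. Compare that ratio between conditions to tell relocation from general loss.
5. If the endosomes are depleted, give ovalbumin beads for 20 minutes and chase for zero or 40 minutes. Run isolated phagosomes on the cytometer for LAMP1, Rab7 and ovalbumin. Premature marker gain and antigen loss would resemble IRAP deficiency, whatever whole-cell LAMP1 shows.
6. Test delivery itself with phagosomal calnexin or TAP. Include IRAP-knockout cells if you can. An inhibitor won't do, since it cuts presentation without measurably changing maturation.

Normal IRAP and syntaxin 6 would largely remove this worry. Depletion would call for a softer title, though it wouldn't prove causation. The effect has only been described with a single, unrescued hairpin suspected of off-target activity, so restore endosomes and presentation with resistant Sec22b, or verify with a knockout.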